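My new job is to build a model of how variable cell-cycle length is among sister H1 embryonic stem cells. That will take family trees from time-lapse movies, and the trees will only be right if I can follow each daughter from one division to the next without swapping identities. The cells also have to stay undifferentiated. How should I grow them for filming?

Most people would start with Matrigel plus ROCK inhibitor, but colonies survive 10 µM Y-27632 on that surface, and crowded daughters would scramble my trees. Untreated polystyrene does what I need. With fibroblast-conditioned medium and that same dose continuously present, H1 cells attach and self-renew, mostly separately. Weaker junctions are a likely part of it. Going by practical experience, mTeSR would need a coated dish. I'll use conditioned medium on the plain plastic, seed around 10,000 cells/cm², and film between passages spaced 3–4 days apart.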